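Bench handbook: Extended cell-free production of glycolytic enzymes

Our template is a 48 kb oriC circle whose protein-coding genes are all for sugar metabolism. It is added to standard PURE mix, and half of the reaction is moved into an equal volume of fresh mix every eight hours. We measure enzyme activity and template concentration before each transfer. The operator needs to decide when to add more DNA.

Top up the template according to ordinary dilution. Takeover by smaller circles, which 8% dextran can hold off in short self-replicating series, requires DNA copying. Neither this template nor standard PURE supplies replication proteins.

1. Predict the concentration after n transfers as the starting value divided by 2^n, because each transfer halves it.
2. Compare that prediction with the measured concentration, since degradation can cause further loss.
3. Add stock DNA before the level drops below what your activity target requires. No crowding agent or droplets are needed, because fragments cannot multiply.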